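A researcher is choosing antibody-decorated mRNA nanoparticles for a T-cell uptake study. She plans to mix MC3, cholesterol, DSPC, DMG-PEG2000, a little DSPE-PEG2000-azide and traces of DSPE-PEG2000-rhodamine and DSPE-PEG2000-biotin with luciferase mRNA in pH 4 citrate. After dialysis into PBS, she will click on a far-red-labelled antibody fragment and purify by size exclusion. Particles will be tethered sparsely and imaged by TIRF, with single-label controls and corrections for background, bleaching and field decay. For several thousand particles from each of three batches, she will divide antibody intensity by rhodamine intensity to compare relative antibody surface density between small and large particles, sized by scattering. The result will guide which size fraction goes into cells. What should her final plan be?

Dividing by a lipid dye gives surface density when the dye signal is proportional to surface area. That is natural for a unilamellar liposome, where all the lipid lies in the shell. An MC3 particle has a filled core, so a dye dissolved throughout it would report volume and make large particles look sparsely decorated. Here, however, the rhodamine is on DSPE-PEG2000, whose polymer largely confines it to the surface and whose long tails resist shedding. The volume objection therefore probably does not apply.

A subtler risk remains because the dye and the azide share the same anchor. These particles form by precipitation and then fuse as the pH rises, so small and large ones need not end up with equal DSPE-PEG per unit area. If that coverage varies, rhodamine and attachment sites will vary together. The ratio could then be flat, reporting constant coupling efficiency, while true antibody density changes with size. The magnitude is uncertain, but three batches would reproduce such a bias faithfully. Fortunately, scattering supplies a size that does not depend on either label.

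Other concerns carry less weight. Free antibody should be removed by size exclusion, and PEG-lipid micelles carrying all the labels should scatter too weakly to be sized as particles. Sparse tethering limits overlaps, and field decay is already corrected. Energy transfer to the far-red dye could dim rhodamine on heavily decorated particles, but any resulting size bias would also appear as a departure of rhodamine from proportionality with area.

She should make and image the particles as planned, adding one analysis of the same data: a plot of log rhodamine intensity against log scattering-derived diameter for each batch. A slope near two supports using the ratio to choose the fraction. If the slope clearly differs, she should choose using antibody intensity divided by diameter squared.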